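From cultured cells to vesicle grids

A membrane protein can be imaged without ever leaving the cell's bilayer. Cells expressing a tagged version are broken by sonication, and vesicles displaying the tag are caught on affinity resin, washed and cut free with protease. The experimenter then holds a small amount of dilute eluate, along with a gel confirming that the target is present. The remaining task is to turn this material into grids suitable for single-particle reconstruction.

The decisive step is to pass the eluate through a size-exclusion column and freeze the void peak. Concentrating and freezing directly saves material, but can leave signal-to-noise too poor for analysis. The likely cause is a background of residual proteins, protease and fragments that need not be individually visible. A centrifugal filter retains whatever exceeds its cutoff. The column instead separates vesicles from everything that enters its beads, and can greatly improve contrast and distribution.

Begin with about one litre of suspension culture (20–25 g of cells). Work at 4 °C in 50 mM HEPES pH 7.4 with 300 mM KCl.

1. Centrifuge the sonicate at 12,000g for 15 minutes, filter at 0.8 µm, and keep the flowthrough from 10 ml of Q-Sepharose.
2. Bind to affinity resin with 0.5 mM fluorinated fos-choline-8, below its critical micelle concentration of about 3 mm. Wash extensively and release with protease.
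3. Reserve a little eluate. Reduce the rest to 0.5 ml in a 100 kDa regenerated-cellulose filter, then spin at 10,000g for 2 minutes.
4. Load a Superose 6 Increase 10/300 equilibrated in elution buffer. Collect the void, typically at 8.5–9 ml. If recovery is low, search later fractions for very small vesicles.
5. Bring the pool to about 30 µl in a 0.5 ml, 100 kDa filter. Hold it on ice and proceed immediately.
6. Glow-discharge R1.2/1.3 holey carbon grids at 15 mA for 30 seconds.
7. Apply 2.5 µl at 4 °C and 100% humidity, wait 5 seconds, blot for 2–5 seconds and plunge into liquid ethane. Screen blot times, with and without ultrathin continuous carbon.

A dominant void peak does not prove that the eluate was clean, because scattering inflates vesicle absorbance. These settings are working values, and the supporting evidence is narrow. Freeze the reserved eluate at matched vesicle concentration and compare contrast, distribution and class averages at similar ice thickness. Drop the column only if that sample performs equally well.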